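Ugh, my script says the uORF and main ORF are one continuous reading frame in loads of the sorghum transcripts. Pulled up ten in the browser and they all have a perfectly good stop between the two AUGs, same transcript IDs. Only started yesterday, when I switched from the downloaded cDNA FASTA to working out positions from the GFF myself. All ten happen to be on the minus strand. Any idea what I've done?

You're probably treating minus-strand coordinates as though they ran left to right. Likeliest first:

1. The uORF has the higher coordinate, so slicing from it to the main AUG returns nothing, hence no stop. Convert to transcript positions first.
2. You're using the wrong end or strand. The main AUG begins at the highest CDS coordinate, and the sequence needs reverse complementing.
3. Exon order or an offset is shifting the frame. Join exons in ascending order, then reverse complement once. GFF is 1-based and inclusive, so Python needs [start-1:end].

Print the sequence searched for one bad transcript. Empty means the first, and no opening ATG suggests the others. Then check your rebuilt transcripts against the cDNA FASTA from the same release, or let gffread -w extract them.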